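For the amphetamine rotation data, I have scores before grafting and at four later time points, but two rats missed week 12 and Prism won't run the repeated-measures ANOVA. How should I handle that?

Use a mixed-effects model, which keeps both rats and all their remaining scores. Prism 8 and later will fit one. Leave the two cells blank, rather than entering zeros or carrying earlier scores forward.

With graft and control groups, use a Grouped table with time points as rows, groups as columns and one subcolumn per rat. Choose two-way ANOVA (or mixed model), specify that matched values are stacked in subcolumns, and allow the mixed model when values are missing. Apply the Geisser-Greenhouse correction. The time by treatment interaction is your main test, followed by Sidak comparisons between groups at each time. With only grafted rats, use the one-way version and Dunnett's comparisons against baseline.

This assumes the absences weren't driven by the scores you would have seen. A scheduling or equipment problem is fine, but illness or graft complications need reporting and more cautious interpretation. Check the residual plot too, because rotation variance often shrinks with recovery. Avoid a log transform if any rats have zero or negative net scores.

As a check, run the ordinary repeated-measures ANOVA without those two rats and see whether the conclusion holds. If your Prism is too old, fit the mixed model in R with nlme. Report the n at each time point and why the sessions were missed.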